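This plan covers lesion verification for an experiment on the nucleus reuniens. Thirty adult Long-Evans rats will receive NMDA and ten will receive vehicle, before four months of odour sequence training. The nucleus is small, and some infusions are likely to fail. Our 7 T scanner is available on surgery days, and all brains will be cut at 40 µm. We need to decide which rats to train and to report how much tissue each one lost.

At 7 T, an effective NMDA infusion produces T2 hyperintensity that is sharply outlined and largest at one hour, while vehicle and failed infusions produce very little. We will therefore scan at one hour, since waiting only lets the signal shrink. After locating the needle tip, we will sum the bright areas and multiply by slice spacing.

That number will determine inclusion only. It overestimates permanent damage about fivefold, by a factor that differs widely among animals.

Reported volumes will come from NeuN immunostaining. Beginning at a random section, we will outline the zone lacking neurons, with any gliosis, in every fourth section and multiply total area by 0.16 mm. Routine low-power cresyl violet tracing would miss around half because glial staining hides the boundary, and probably more after four months.

Other groups have had mixed results, and no cutoff is established. We will set ours by comparing scans with two-week histology in additional pilot NMDA and vehicle rats, checking both stains, before excluding any animal from training.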